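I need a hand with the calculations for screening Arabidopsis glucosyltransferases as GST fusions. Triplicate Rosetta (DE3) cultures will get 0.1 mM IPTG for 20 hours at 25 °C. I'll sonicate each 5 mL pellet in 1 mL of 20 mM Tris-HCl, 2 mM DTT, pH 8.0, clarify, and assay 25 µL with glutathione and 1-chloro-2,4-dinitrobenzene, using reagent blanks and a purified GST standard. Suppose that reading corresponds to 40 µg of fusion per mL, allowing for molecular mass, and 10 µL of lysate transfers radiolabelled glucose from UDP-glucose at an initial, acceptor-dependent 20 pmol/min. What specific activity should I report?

I'll begin with the amount of enzyme in the transfer assay. At 40 µg/mL, 10 µL of lysate contains 0.4 µg of fusion, and 20 pmol/min divided by 0.4 µg is 50 pmol/min per µg. The 25 µL sample and the 5 mL culture don't enter again, because the concentration already refers to the lysate.

What could make that denominator wrong? E. coli has its own glutathione transferases, and a reagent blank won't remove their contribution, so I could be overestimating the fusion. GST makes up about a third of a fusion this size, so the reading corresponds to around 13 µg/mL of GST. At very roughly 10 µmol/min per mg, that is about 130 nmol/min per mL. The host enzymes handle chlorodinitrobenzene poorly, with crude extracts giving roughly a few nmol/min per mg of total protein. With a few mg of protein per mL, I get something like 5–10 nmol/min per mL, or under a tenth of the signal. To shift the answer twofold, the host would have to supply half. An empty host lysate would be useful for barely expressed clones, but I don't expect it to change this figure much.

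I also wonder about the DTT, since thiols react with chlorodinitrobenzene without an enzyme. But 25 µL of 2 mM DTT becomes only 50 µM in a typical 1 mL assay, against roughly millimolar glutathione. That contribution should be small, and including lysis buffer in the reagent blank accounts for it.

Since the transfer rate is already initial and acceptor-dependent, I would report 50 nmol/min per mg of fusion protein, equivalent to about 0.83 nkat/mg, noting that the fusion concentration was estimated from GST activity in clarified lysate.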